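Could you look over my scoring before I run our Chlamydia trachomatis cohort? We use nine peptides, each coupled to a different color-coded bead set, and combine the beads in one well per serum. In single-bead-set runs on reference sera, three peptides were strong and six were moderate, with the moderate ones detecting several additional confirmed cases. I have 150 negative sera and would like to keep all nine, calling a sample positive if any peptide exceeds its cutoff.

Keep all nine and score them as you propose.

Combining peptides is a concern when they are coated together on one surface. Identical molecules then have fewer identical neighbors, which probably prevents antibodies from gripping with both arms, and moderate responses can drop below the cutoff. The extent varies among labs, so such coatings need checking against their individual members. Your peptides each have their own bead set, however. Putting those beads in one well leaves the peptide density on every bead unchanged, so this penalty should not apply.

Proceed with ordinary multiplex validation.

1. Subtract each serum's signal on a no-peptide control bead.
2. Set a cutoff for each peptide from the negatives, run in the final nine-bead format.
3. Check the specificity of the overall rule, since nine chances to be positive accumulate false positives. Raise the cutoffs if needed.
4. Confirm that single and multiplex readings agree for a few high, low and negative sera.

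Then run the cohort with controls on every plate.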